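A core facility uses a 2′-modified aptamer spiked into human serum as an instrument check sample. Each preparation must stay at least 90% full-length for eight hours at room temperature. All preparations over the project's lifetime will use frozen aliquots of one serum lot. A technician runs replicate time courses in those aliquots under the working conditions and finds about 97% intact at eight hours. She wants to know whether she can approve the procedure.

**When can one serum and a fixed threshold mislead?** They mislead when the result must represent other sera, as in drug development, because differing nuclease activity can move half-lives tenfold or more. That calls for several sera and a clinically validated comparator.

**Does that variation enter here?** It does not, because the tested lot is the only serum this aptamer will encounter.

**What should she do?** She should compare the measured fraction directly with the requirement. Since 97% exceeds 90% under the actual working conditions, she can approve the procedure.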